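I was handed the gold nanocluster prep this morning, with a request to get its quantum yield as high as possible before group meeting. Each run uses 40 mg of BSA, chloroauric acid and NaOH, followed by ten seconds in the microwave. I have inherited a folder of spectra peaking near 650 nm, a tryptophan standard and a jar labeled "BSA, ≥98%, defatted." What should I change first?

Purity counts most, and this jar has that covered. I would have assumed defatted was ideal too, but albumin's bound fatty acids make the clusters a little brighter. For use without supplements, I'd order ≥98% non-defatted instead.

With this jar, I'll put back six palmitic acids per protein: 6 × 40 mg × 256/66,400 is 0.93 mg, or 62 µL of a 15 mg/mL ethanol stock. Adding it straight after synthesis works. I expect roughly a quarter more yield, but lots may differ, so I'll check against an ethanol-only control of the same age.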